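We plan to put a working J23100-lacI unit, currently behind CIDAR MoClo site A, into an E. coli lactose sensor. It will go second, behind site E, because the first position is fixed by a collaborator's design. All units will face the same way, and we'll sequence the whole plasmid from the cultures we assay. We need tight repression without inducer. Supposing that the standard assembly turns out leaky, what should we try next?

Most people would first fear a mutation in lacI or its operator, but your sequencing will settle that.

I'd look at what the move puts directly in front of the promoter. When a regulatory part is trimmed to its core, the neighbouring DNA can help set its activity. For bacterial promoters, this is probably because polymerase binds a longer stretch than the part contains.

Your repressor's promoter will exchange one four-base scar for another, and for J23100 the change from A to E happens to cut expression about twelvefold. With so much less repressor, the output could leak, and you might discard a perfectly good operator.

Confirm this by measuring a J23100 fluorescent reporter behind each site. Restoring A would be the easiest cure, but as that position is taken, insulate the promoter. Avoid ordering a single spacer chosen for its lack of hairpins and promoter motifs, because even those give variable expression.

Make a library in the site E reporter instead. Run inverse PCR with two 5'-phosphorylated primers, each carrying 18 degenerate bases, then digest with DpnI and blunt-ligate, leaving 36 random bases between scar and promoter. Measure about two 96-well plates by flow cytometry, looking for the site A level. Retest and sequence the matches, transfer spacer and promoter together to lacI, and check the sensor with and without inducer.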